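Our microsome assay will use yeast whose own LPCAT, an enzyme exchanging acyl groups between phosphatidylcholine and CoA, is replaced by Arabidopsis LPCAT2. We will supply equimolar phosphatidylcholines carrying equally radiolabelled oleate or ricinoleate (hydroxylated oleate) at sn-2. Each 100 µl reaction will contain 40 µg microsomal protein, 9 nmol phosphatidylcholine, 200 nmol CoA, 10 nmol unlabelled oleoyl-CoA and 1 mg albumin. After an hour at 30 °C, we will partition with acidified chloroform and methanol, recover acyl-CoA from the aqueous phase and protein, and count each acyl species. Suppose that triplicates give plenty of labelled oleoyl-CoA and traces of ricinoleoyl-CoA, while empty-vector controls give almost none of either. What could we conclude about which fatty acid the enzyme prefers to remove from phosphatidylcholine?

Labelled acyl-CoA after an hour is what was released from phosphatidylcholine, minus what was consumed or lost in extraction. Your empty-vector result shows that its formation needs LPCAT2. However, those controls make almost no labelled product, so they cannot tell you whether the two products survive equally well.

Unequal dilution by the unlabelled oleoyl-CoA is not much of a worry. That pool competes with both labelled products for return to phosphatidylcholine, and it adds no counts. It could shelter labelled oleoyl-CoA somewhat from an oleate-selective enzyme, but the fatty acids start equally labelled, so their counts remain comparable. Extraction is also unlikely to explain the gap. The large, charged CoA group keeps both products out of chloroform, a hydroxyl only makes ricinoleoyl-CoA more water-soluble, and you recover the protein as well.

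Breakdown is harder to dismiss. Yeast microsomes contain thioesterases and other acyltransferases, which have a full hour to act. Your 1 mg of albumin is about 15 nmol, with several binding sites per molecule, enough to hold most of the acyl-CoA. A hydroxyl midway along the chain should weaken that hydrophobic binding, leaving more ricinoleoyl-CoA exposed to those enzymes. Once hydrolysed, it cannot be reactivated without ATP, and on acidification the free ricinoleic acid enters the chloroform, which you are not counting. Rapid removal followed by rapid hydrolysis could therefore give exactly the traces you describe, even if LPCAT2 preferred ricinoleate.

You could conclude that LPCAT2 transfers oleate to CoA, but not that it prefers oleate. I am sure the design leaves this open, and I consider selective loss of ricinoleoyl-CoA a substantial risk. Separate and count the chloroform lipids from both strains, looking for LPCAT2-dependent loss of each labelled phosphatidylcholine and gain of free fatty acid or other lipids. Also carry each labelled acyl-CoA through the whole incubation and extraction with empty-vector microsomes. An oleate preference becomes credible if both survive similarly and little ricinoleate has left phosphatidylcholine.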